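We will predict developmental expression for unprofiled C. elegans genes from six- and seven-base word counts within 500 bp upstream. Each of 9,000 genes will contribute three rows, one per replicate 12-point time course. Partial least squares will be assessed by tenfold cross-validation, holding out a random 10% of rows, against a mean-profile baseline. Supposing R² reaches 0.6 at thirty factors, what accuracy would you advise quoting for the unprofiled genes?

Let's follow one gene through each step and see what else that step does. Counting words describes its promoter, but with 4,096 hexamers and 16,384 heptamers, it also gives each of our 9,000 genes an essentially unique fingerprint. Replication measures noise, but also copies that fingerprint into three rows with similar expression profiles. Random splitting then scatters those copies. For any held-out row, the chance that both siblings are also held out is about 1%, so about 99% of test rows have their own gene in training.

Can partial least squares exploit that? We have more features than genes, and each factor is chosen for its covariance with expression. Thirty factors can absorb a great deal of gene-specific variation, especially as twelve time points usually reduce to a few dominant patterns. Even arbitrary promoters could predict held-out replicates this way, plausibly accounting for much or all of the 0.6. The mean-profile baseline cannot memorise genes, so beating it offers no protection.

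We should therefore quote no accuracy for unprofiled genes yet, since 0.6 mostly tests recall of genes already seen. We need to hold out whole genes, keeping close paralogues, shared promoters and operons together, and choose scaling and factor number within the training folds. We can also shuffle promoters between genes, keeping each triplet intact, which should score well under the row split and about zero or below under the gene split. The gene-held-out R² is the figure to quote, and it will probably be far below 0.6.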